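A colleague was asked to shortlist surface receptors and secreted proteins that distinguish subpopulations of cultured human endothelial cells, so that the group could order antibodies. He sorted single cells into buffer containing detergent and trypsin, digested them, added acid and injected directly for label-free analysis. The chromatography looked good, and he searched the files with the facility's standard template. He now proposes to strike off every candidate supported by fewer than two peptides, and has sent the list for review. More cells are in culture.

A shortlist drawn up now could reject good markers simply because they are rich in cysteine. Receptors and secreted proteins often carry many disulfides, and this digest contained nothing to open them or keep thiols reduced. The affected peptides would go unidentified, pushing some candidates below the two-peptide cutoff.

He should first repeat the search with unmodified cysteine and count the cysteine-containing precursors. If they are nearly absent, he needs a new preparation that reduces the proteins without alkylating them.

1. Add DTT to fresh master mix, which is the essential change. Reasonable starting values are 1 mM DTT, 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Lys-C helps reduce missed cleavages, and this little detergent can suffice.
2. Sort each cell into 1 µL and digest for two hours at 50 °C, guarding against evaporation.
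3. Promptly add 3 µL of 0.5% TFA and confirm a pH near 2 on spare mix. Keep the plate cold and inject from the wells. Acid holds back reoxidation, so alkylation is needed only if the peptides will return to neutral or basic pH.
4. Remove fixed carbamidomethylation from the template, or the recovered peptides will remain invisible.

The benefit has been inconsistent across laboratories, so he should begin with one plate of size-matched cells at 0, 0.5, 1 and 2 mM DTT. He should randomize injections and search without match-between-runs or multi-cell references, which can conceal differences. The dose to keep is the lowest at which cysteine precursors level off with no loss of identifications or rise in missed cleavages. A decline along the queue calls for checking pH and waiting time.

Total protein counts may grow by less than a tenth, but the additions could include the very candidates he wants. The antibody order should wait until he has applied his cutoff to the new data.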